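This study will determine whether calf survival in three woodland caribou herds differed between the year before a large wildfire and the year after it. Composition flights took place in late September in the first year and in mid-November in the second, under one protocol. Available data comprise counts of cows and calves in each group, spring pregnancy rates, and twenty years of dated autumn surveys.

Calves can become more numerous relative to cows in autumn counts even as they die, possibly because mothers are late to enter easily seen groups. We will therefore not treat the November ratios as conservative. In a growing herd, this delay could add ten or more calves per 100 cows and conceal a post-fire decline. Because the evidence is observational and geographically narrow, we will estimate the effect locally.

Historical ratios will be modelled with fixed effects of day of year and year and a random herd intercept, separately for growth and decline. We will first confirm that date and year are separable.

Each ratio will be standardized to 20 October by subtracting the daily slope multiplied by (survey day − reference day). We will repeat the comparison at both 95% limits of the slope, regardless of significance, and bootstrap groups to include sampling error. Survival will be estimated as the standardized ratio divided by spring pregnancy rate, assuming negligible cow mortality.

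We will report a change only if timing and sampling error together cannot account for it.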